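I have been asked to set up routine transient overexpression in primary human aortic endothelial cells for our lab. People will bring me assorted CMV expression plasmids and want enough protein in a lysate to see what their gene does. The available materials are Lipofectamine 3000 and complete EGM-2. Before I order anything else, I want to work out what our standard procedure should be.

The kit procedure alone will yield very little protein here. My instinct would be to tune delivery, but a large improvement comes from what is in the medium after the complexes have gone. Continued exposure to MRT67307 lifts expression some four- to fivefold in these cells, so that goes on my order.

The procedure will call for 2.5 µg plasmid per million cells as a starting amount, with 5 µM drug added just ahead of the complexes. The rinse comes at 4 hours, and **the replacement medium must contain 5 µM drug too**. Washout follows at roughly 24 hours and the assay at 48. Empty-vector controls get the same exposure.

Someone will want to simplify this to a pretreatment, or to the four transfection hours. Neither gives any benefit, and I should say so on the sheet. Relief from DNA sensing is only a possible explanation, so I won't list STING inhibitors as alternatives. I will make the full first-day treatment our default and print the refeeding step in bold.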